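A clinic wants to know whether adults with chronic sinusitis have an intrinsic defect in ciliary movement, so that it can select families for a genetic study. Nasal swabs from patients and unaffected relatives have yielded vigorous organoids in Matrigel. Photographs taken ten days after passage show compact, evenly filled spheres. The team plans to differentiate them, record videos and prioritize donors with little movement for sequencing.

The telling detail is that the spheres are evenly filled. To see why that matters for donor selection, work backward from the video.

Visible beating requires cilia that have formed and are able to move. In Matrigel, the surface bearing them normally faces the organoid's center, so they probably need a cavity there. Counting both kinds of organoid gives:

Fraction beating = h × a + (1 − h) × b.

Here h is the hollow fraction, while a and b are the fractions of hollow and solid organoids that beat. Because b is small, the result is roughly h × a. A low score can therefore reflect either faulty cilia or missing lumens, and the clinic could select the wrong families.

Lung organoids have a high h during expansion, which lets their protocols go straight to differentiation. For nasal organoids, h must be raised first, and the procedure follows from that.

1. Call the end of this ten-day expansion day 0. Record the hollow fraction and lumen sizes, then change to Advanced DMEM/F-12 with only 1% each of HEPES, GlutaMAX and penicillin/streptomycin stocks. Omit all growth factors and inhibitors, DAPT included. Renew it on day 2.
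2. On day 4, verify that both measures have risen. Begin complete PneumaCult-ALI with its supplements, heparin, hydrocortisone and 10 µM DAPT, feeding on alternate days.
3. On days 10–14, inspect luminal edges at about 400×. Score all organoids on one fixed day early in the roughly two-week stable period.
4. Confirm differentiation by acetylated tubulin staining or by increased FOXJ1 and SNTN over expanding cultures. Before interpreting a low score or extending DAPT, check for lumens.

This argument does not prove that pretreatment is always needed. Its support is one laboratory's qualitative experience, and findings elsewhere are mixed. Test it against a direct switch in unaffected donors before ranking any patients.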